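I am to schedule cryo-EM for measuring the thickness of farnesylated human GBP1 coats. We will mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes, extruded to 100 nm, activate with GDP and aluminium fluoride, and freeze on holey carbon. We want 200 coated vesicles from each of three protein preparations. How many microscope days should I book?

Any estimate I make assumes that the protein assembles on the surface I offer it. But a molecule that exposes a greasy anchor can also shelter it among its neighbours' anchors. Where both routes are open, assembly can be plentiful while the surface stays empty.

GBP1 can bury its farnesyl groups in its own polymers, and with Folch these can be the main product, despite the lipid's negative charge. I would be overestimating the coats per image, and could spend the whole booking photographing discs and stacks beside bare vesicles. Labs differ on this and the lipid preference is unexplained, so our batch needs testing first.

I'll make liposomes from brain polar lipid extract, which supports stable coats, and run Folch alongside. With Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the membranes, binding should raise FRET on activation. Then I'll dilute tenfold for negative stain and look for a fringe following each vesicle, using a liposome-free reaction to recognise polymers. I'll calculate microscope days from the coated vesicles per field, in a mixture for which FRET and images agree.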